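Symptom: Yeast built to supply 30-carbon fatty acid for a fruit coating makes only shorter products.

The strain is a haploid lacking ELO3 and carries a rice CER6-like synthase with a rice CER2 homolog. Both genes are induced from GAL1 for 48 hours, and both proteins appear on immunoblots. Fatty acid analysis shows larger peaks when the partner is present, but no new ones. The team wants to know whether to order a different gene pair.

The usual response is to discard the pair because it is expressed and still makes nothing longer. However, the culture regime or host can impose that ceiling, and a good immunoblot rules out neither.

Remedy: Retest the existing genes first.

1. Place both under the constitutive GPD promoter on high-copy plasmids.
2. Move them into a wild-type diploid with its elongase intact. Changing the promoter alone may fail, since deletion haploids can remain negative under GPD.
3. Culture for 72 hours at 30°C on selective glucose medium, beside empty-vector and both single-gene controls. Keep promoter, sugar and time as a package, because the decisive factor is unknown.
4. Establish with standards that small amounts of 30:0 and longer acids would be seen, then assess length apart from yield.
5. If a longer product appears only with the pair, verify it in another diploid.

Caution: Support for this remedy comes from maize proteins, so check it for rice by running the GAL1 constructs in the same diploid. Log any remaining negative with its promoter, medium, time and host.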